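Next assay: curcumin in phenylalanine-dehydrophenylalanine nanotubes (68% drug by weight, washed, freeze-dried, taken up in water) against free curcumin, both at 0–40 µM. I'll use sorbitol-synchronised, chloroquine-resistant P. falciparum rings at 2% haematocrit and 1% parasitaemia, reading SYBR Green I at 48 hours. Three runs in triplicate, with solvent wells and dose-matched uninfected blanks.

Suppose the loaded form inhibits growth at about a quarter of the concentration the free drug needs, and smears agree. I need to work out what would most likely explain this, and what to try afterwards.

A fourfold shift could come from the carrier, the readout or the amount of intact curcumin reaching the parasites. Some self-assembling peptides disturb membranes, so the carrier deserves a calculation. At 68% loading, your top dose contains about 15 µg/ml curcumin and 7 µg/ml peptide, or roughly 20 µM. If the loaded form acts at a few micromolar, the peptide is present at only about 1 µg/ml. A small dipeptide without a strongly cationic character would need to be surprisingly potent to kill parasites or damage red cells at that level. I think that unlikely, and empty tubes with a haemolysis reading would check it easily.

Curcumin also absorbs and fluoresces in the region used for SYBR Green. Your matched blanks handle added fluorescence, though not quenching. However, agreeing smears mean that an optical artefact cannot account for the shift.

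That leaves exposure. Free curcumin is poorly soluble, binds medium proteins and degrades over hours at culture pH and 37 °C. Starting with rings, much of it may be gone before the parasites become metabolically active trophozoites. Curcumin held in a solid phase is protected and can replenish the dissolved pool throughout the assay.

The likeliest explanation is therefore a real gain in potency from better dispersion, protection and sustained release, with no need for the tubes to enter infected cells. Next, measure total and dissolved intact curcumin by HPLC in complete medium over 48 hours for both forms, confirming equal starting doses. Then see whether repeated additions of free curcumin narrow the gap, as they should if persistence is responsible. Include empty tubes and curcumin put through the same preparation without peptide, to establish what the carrier contributes. If the advantage holds, check mammalian cell toxicity and move to pharmacokinetics and efficacy in a mouse malaria model.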